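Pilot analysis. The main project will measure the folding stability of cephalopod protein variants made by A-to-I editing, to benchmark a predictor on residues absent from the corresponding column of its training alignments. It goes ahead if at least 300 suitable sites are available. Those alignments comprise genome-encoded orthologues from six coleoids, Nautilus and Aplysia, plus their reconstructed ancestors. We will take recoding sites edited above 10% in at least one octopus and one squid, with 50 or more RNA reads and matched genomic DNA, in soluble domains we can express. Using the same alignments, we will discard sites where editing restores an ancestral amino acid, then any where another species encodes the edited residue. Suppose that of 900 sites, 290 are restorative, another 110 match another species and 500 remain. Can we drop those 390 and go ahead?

What you need is at least 300 real, testable variants whose edited residue is absent from the corresponding training column, so I would ask whether anything among the 500 could fail that description.

At the read stage, a genomic A/G polymorphism could pass for editing, but your matched DNA addresses that. Editing above 10% with at least 50 reads is well beyond ordinary sequencing error. Mismapped paralogues are possible at individual sites, but the DNA comparison and the requirement for editing in both an octopus and a squid make them an unlikely source of large losses.

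Could an edited residue then get into training unnoticed? It could if the orthologues came from transcript assemblies, where inosine reads as G, but yours are genome-encoded. It could also appear in another species or in a reconstructed ancestor, and those are exactly the two cases you remove. The 110 are additional to the 290, so nothing has been counted twice.

The ancestral reconstructions could be wrong, and eight species will miss residues found elsewhere in evolution. That would matter if you were claiming that these amino acids had never been encoded. Your criterion, however, is absence from the training alignments, and you filter on those same alignments. Even a wrongly reconstructed residue is one the predictor saw, so excluding it is correct.

What about the set that reaches the bench? Removing restorative and shared residues probably removes many well-tolerated substitutions, so the remainder may be more destabilising than edits in general. That would bias a study of whether editing is beneficial, but residues without alignment support are the population you intend to benchmark. Partial editing in the animal is no obstacle either, since you will make each variant as a defined protein. Some may give no usable stability measurement, but you have already restricted the list to soluble domains you can express, and you would have to lose more than 200 of the 500, or 40%, to fall below the threshold. Nothing stated points to such a loss.

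Yes, drop the 390 and go ahead with the 500. On those counts, I am confident the pilot meets your criterion.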